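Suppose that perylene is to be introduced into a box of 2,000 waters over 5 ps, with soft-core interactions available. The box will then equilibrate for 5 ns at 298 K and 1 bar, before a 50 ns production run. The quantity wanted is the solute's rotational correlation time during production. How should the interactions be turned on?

Rapid growth of a large object leaves its surroundings little time to withdraw, so they yield late and energy is dissipated. Water may well linger inside perylene here. If the insertion work were used for a free energy, this would justify supplementing soft-core with enveloping distribution sampling, whose negative s and moving offset open the cavity earlier.

For the delay to matter, though, either the work or the disturbed configurations must enter the result. Neither does. Water around a rigid solute relaxes over picoseconds to tens of picoseconds, and the thermostat removes excess heat. After 5 ns, the solvent retains no memory of how the space was made.

Use ordinary linear soft-core coupling, raising λ from zero to one over the 5 ps. Equilibrate as planned, and calculate the correlation time from the production trajectory.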